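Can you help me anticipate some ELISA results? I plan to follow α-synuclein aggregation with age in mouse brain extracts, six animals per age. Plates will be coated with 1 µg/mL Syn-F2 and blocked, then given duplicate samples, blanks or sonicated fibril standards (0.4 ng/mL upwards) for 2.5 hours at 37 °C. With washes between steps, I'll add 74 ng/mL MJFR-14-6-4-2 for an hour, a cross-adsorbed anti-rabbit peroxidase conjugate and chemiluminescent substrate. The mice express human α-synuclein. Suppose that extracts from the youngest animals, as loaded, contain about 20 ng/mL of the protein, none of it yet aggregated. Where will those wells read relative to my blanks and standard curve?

Both antibodies favour aggregates, so the obvious expectation is a reading near blank. Their preference isn't absolute, though, and your monomer is fifty times the lowest standard, so could it register? It would need to give about 2% of the fibril signal per unit mass. At roughly 1.4 nM monomer and 0.5 nM detection antibody, that is unlikely. Both antibodies rely heavily on gripping repeated epitopes, whereas a monomer would have to hold each through a single weak contact during repeated washes. Those two selective steps compound.

The expectation holds, and your youngest animals' wells should read at or close to the blanks, below the 0.4 ng/mL standard.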